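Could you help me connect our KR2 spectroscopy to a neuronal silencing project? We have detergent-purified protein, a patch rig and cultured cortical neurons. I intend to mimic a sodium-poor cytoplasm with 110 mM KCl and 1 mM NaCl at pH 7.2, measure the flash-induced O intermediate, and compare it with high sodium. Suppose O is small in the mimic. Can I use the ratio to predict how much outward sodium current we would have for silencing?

The natural starting point is to scale the expected current by that ratio, but it would mislead you in two ways. First, O amplitude does not measure transport. At 1 mM sodium, going from pH 7.2 to 9.0 partly restores O in purified KR2, while flash-induced currents in cells keep much the same shape. Second, your mimic is not necessarily reporting on sodium alone. In detergent at pH 7.2 and 1 mM sodium, 110 mM KCl brings up a small O signal where there is otherwise barely any.

I would put most of the effort into the electrical recordings and proceed in this order.

1. Express a membrane-targeted construct such as eKR2. Unmodified KR2 produces negligible currents in mammalian cells.
2. Measure photocurrents by whole-cell voltage clamp. The pump moves ions outward, so vary sodium in the pipette, replacing it with the non-transported cation N-methyl-D-glucamine (NMG). Hold pH, voltage and illumination constant, and include the sodium level you expect in your neurons.
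3. Test potassium as a separate pipette condition against NMG at equal sodium. Sodium is the main substrate, but KR2 appears to pump potassium weakly.
4. For the spectra, run 1 mM NaCl in 50 mM Tris-HCl at pH 7.2 both with and without 110 mM KCl. Different groups get different results here, so you need the KCl-dependent share for your own protein.
5. As a check on that share, try 110 mM NMG chloride, matching sodium, pH, protein concentration and flash energy. More O in KCl on repeated measurements would argue for a cation-specific contribution.
6. Set spectra and currents side by side, identifying them as KR2 in detergent and eKR2 in cells. Do not discard a condition for lacking O, as cells still give photocurrents at 1 mM sodium and pH 7.2.

Choose your silencing conditions from the measured photocurrents, then test them directly on neuronal firing.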